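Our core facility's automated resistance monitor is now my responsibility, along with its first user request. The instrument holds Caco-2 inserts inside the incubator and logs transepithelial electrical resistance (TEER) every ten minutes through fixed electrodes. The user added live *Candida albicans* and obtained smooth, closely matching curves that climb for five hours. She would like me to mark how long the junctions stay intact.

I can't get that interval from these curves. Fixed electrodes reduce handling noise, but they still measure everything in the current's path. Live yeast push TEER up for some six hours regardless of whether junctions are holding. A growing yeast layer may be responsible, although metabolic effects remain possible, and I have no established correction to apply.

I'll set up parallel inserts with 1 mg/mL apical Lucifer Yellow added alongside the yeast, plus medium-only and harmless-yeast controls. I'll read basal fluorescence, F, at 425 nm excitation and 540 nm emission, starting at addition and continuing hourly through at least hour seven. Relative flux is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), and a reliable excess over 100 marks leakage.

Because detectable dye lags behind damage, I'll also blot membrane-enriched occludin and ZO-1 at two, four and six hours, and check for cell death. If flux climbs and those proteins fall in intact cells, I'll report opening junctions. The monitor remains useful for qualifying inserts and testing sterile-filtered supernatants.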